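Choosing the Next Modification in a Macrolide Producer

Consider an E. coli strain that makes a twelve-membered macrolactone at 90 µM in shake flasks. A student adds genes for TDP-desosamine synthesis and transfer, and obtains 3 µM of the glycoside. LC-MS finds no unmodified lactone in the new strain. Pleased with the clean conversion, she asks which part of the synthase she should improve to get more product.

She should improve sugar metabolism first. Conversion describes only the lactone that was made, and adding sugar genes can sharply reduce how much is made. The useful measure, from matched cultures in molar units, is:

R = (glycoside + residual aglycone) / aglycone made without sugar genes.

Use separate calibrations and recovery checks, because the amino sugar alters ionization and extraction. Here R is about 0.03. Its reciprocal indicates roughly thirtyfold headroom, without promising it.

The most valuable step is to delete whichever of rmlC, wecDE and vioAB the host carries. These pathways consume TDP-4-keto-6-deoxy-D-glucose, the precursor made by RmlA and RmlB, which must remain. Titre can rise more than tenfold even when conversion was already complete, so assay at the usual dilution and at further tenfold and hundredfold dilutions.

Next, test additional sugar gene copies. Thioesterase tuning and docking domain repair come last, as each typically offers less than twofold.

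The mechanism is unresolved and the evidence covers few systems. Compare every strain with its parent in biological triplicate, select on glycoside titre, and recalculate R.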